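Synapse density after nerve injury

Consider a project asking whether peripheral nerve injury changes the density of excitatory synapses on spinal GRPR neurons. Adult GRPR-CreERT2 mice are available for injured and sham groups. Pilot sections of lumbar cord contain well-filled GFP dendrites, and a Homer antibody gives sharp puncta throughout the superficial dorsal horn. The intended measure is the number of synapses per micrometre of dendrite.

Most people would first count the Homer puncta inside each green dendrite. On GRPR neurons this gives too low a density, because many of their excitatory synapses stain weakly or barely at all. Neighbouring synapses stain well and Homer1 mRNA is not reduced, so neither validates the count. The cause is unknown, and the shortfall cannot be assumed equal between groups. Label the synapses with virally expressed PSD95-tagRFP instead.

Combine about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP with 2.6 × 10⁸ of AAV8-CAG-flex-GFP per 300 nl injection. Deliver this to the lumbar cord, 400 µm lateral to the midline and 300 µm deep, at 30–40 nl/min. Give tamoxifen four to five days later, and perfuse with 4% formaldehyde roughly 18 days after injection, using the same schedule for both groups.

Immunostain 60 µm sections for GFP and a glutamatergic bouton marker, leaving red for tagRFP. Add Homer to some sections. Collect stacks with a 63×/1.4 objective at 0.3–0.5 µm steps, preferably with Airyscan.

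Working blind to group, trace dendrites that express both constructs and can be separated from their neighbours. Hide the bouton channel, mark tagRFP puncta in spines and shafts, and divide their number by the traced length. Sample several regions and sections per mouse. Totals per cell would require sparser labelling and reconstruction.

Check that most spines contain tagRFP. A dendrite with Homer but no tagRFP probably missed that vector and should be excluded. The proportion of tagRFP puncta lacking Homer estimates what the antibody would have missed.

The tag is not proven to reveal every synapse, and excess PSD95 can itself change synapse size and number, which matters particularly when measuring density. Confirm that puncta face glutamatergic boutons, and compare spine density with fill-only controls in both groups.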